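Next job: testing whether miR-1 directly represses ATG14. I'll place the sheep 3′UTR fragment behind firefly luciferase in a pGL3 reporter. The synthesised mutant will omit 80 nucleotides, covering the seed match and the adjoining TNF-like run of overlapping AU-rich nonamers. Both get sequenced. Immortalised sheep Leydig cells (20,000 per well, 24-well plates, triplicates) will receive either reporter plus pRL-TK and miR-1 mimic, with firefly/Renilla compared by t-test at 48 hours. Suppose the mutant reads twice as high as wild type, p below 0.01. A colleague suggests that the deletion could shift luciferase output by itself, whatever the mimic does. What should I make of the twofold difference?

A 3′UTR reporter responds to every regulatory element in its insert. Overlapping AU-rich nonamers recruit proteins such as tristetraprolin that accelerate mRNA decay, so removing them could easily double luciferase without any contribution from miR-1. Renilla won't correct for this, and because every well receives mimic, the two explanations can't be separated.

My colleague is right: the twofold difference shows that those 80 nucleotides are repressive, but it can't be assigned to miR-1. I'll instead substitute three or four seed-match bases, leave the AU-rich run intact, and test both reporters with miR-1 and control mimic. Direct targeting predicts that miR-1 lowers the wild type relative to control and largely spares the mutant.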